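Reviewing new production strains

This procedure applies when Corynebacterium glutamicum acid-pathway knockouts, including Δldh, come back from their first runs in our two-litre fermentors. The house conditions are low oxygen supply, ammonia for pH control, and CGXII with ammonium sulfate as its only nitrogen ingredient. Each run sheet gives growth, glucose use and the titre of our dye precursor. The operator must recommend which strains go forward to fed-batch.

Rejecting Δldh for halved growth could discard our best producer, because adding urea can restore near-parental growth.

1. Shortlist by titre divided by dry biomass at one time point, since growth may be repairable. Check titre too, as low biomass inflates the ratio.
2. Before blaming redox balance, run parent and mutant with and without 5 g/L filter-sterilised urea. Replicate under matched oxygen supply, because evidence for this rescue is narrow.
3. If growth recovers, compare both in fed-batch with urea. Choose on titre, yield and volumetric productivity, since the screen exaggerates the advantage.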